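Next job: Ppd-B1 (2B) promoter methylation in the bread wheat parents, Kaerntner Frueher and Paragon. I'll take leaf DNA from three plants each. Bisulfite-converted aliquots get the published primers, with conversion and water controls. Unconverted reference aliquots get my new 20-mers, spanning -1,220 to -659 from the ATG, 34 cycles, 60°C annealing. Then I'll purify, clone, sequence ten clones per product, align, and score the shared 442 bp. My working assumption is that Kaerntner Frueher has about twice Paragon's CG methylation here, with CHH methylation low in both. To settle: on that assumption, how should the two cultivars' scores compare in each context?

Because bread wheat is hexaploid, the new primers might amplify the 2A and 2D copies alongside Ppd-B1. A wrong reference could misassign cytosine contexts or make a genuine C/T difference look like conversion. However, the unconverted products supply only the sequence, while the methylation counts come from the separate bisulfite products. Cloning also separates the copies, and their promoter substitutions and indels should be recognizable when aligned to known Ppd-B1 sequence. To erase a twofold difference, a wrong reference would have to go unnoticed and miscall a large share of sites mainly in one cultivar. That is unlikely, and any 2A or 2D clones can simply be discarded.

Incomplete conversion would raise apparent methylation in every context, most noticeably at CHH sites. The conversion control measures this, and a typical residue of roughly 1% would barely affect a substantial CG difference. Polymerase errors over 34 cycles should affect only scattered bases in individual clones and disappear from the consensus of ten.

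Across the shared 442 bp, Kaerntner Frueher should therefore score about twice as high as Paragon for CG methylation, calculated as the fraction of reference CG cytosines retained as C in the bisulfite clones. Thirty clones per cultivar will give an approximate ratio, so exactly two should not be expected. CHH scores should be low in both, close to or slightly above the conversion background, with no clear difference. The assumption makes no prediction for CHG, which is maintained by a different pathway and should be scored separately.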